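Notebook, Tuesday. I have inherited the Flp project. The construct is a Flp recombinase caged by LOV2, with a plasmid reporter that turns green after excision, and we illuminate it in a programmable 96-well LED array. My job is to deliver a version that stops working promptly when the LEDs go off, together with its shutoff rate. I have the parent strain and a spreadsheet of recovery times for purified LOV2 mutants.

First I must find out which mutants are still off in the dark. Changing recovery often damages the switch, so I should expect more background than the parent has. Excision is irreversible, and a small leak will accumulate during the whole preculture. The evidence comes largely from one Cre fusion and other groups report mixed outcomes, so I need to check this for Flp.

1. I will build several candidates, since picking only the spreadsheet's fastest could leave me with nothing usable.

2. Each will run beside the parent, lit and shielded, with matched growth times. Leaky or unresponsive ones get dropped before any kinetics.

3. I will hold temperature constant, because warmth from the LEDs can change recombination, and measure the conversion ceiling, which plasmid loss can lower. I will list the dark fraction separately from induction, (light − dark)/(ceiling − dark).

4. Survivors get periods of 10 and 60 seconds at 10–50% illumination. Faster reversion should cause a deficit that closes as the gaps shorten. A persistent deficit suggests a weaker enzyme.

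5. I will model the active fraction as dp/dt = kon(1 − p) − koff·p, with kon proportional to intensity and around one per second in bright light. Assuming saturated DNA sites, the rate R is R0 times the binomial probability that at least x of four subunits are active. Predicted induction is 1 − exp(−∫R dt). Each variant gets its own fitted koff and R0. This model omits dark activity, so I cannot use it unchanged on rejected leaky clones.

6. I will refit for x from one to four, checking that the conclusions hold and that the parent deactivates in tens of seconds. Absolute koff depends strongly on x, so I will emphasize mutant-to-parent ratios.

I should promise only a modest gain. A domain that recovers ten times faster alone might make the fusion just twice as fast.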